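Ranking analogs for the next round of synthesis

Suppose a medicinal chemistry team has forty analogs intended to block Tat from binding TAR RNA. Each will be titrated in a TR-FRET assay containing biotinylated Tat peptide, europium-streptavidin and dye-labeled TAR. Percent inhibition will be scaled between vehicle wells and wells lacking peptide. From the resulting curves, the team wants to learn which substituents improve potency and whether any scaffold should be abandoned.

A potency ranking is useful only if the signal depends on the interaction being targeted. The proposed format signals strongly even when TAR has no binding bulge, and competitor in thousands-fold excess suppresses it poorly. A good inhibitor can therefore give a nearly flat curve, and its scaffold may be wrongly discarded. Refitting the curves cannot repair this.

The team should first rebuild the assay with FLAG-tagged peptide, europium anti-FLAG and the stabilized 31-nucleotide 5′-Cy5 hairpin. This produces less light, but known inhibitors reduce it. Transferring biotin to the RNA or using full-length TAR leaves bulge-independent signal.

Three controls precede any optimization. Replacing either partner with an equivalently labeled binding-site mutant should remove much of the signal. Unlabeled wild-type peptide or RNA in excess should compete. The corresponding unlabeled mutants should not. When these hold, the partners are cross-titrated, the antibody is titrated separately, and plate quality is judged against competitor-treated wells.

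The analogs can then be ranked, with leaders confirmed by gel shift and by cell assays that include Tat-independent and viability controls. No scaffold should be dropped on the basis of the streptavidin curves.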